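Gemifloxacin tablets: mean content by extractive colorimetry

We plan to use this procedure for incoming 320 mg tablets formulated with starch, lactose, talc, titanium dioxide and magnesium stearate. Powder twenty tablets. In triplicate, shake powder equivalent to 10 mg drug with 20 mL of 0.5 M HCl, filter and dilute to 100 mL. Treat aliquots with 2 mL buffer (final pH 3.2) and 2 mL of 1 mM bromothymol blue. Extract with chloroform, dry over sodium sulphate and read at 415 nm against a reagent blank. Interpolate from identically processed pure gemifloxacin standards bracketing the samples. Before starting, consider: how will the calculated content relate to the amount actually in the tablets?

At pH 3.2, protonated gemifloxacin pairs with the bromothymol blue anion and carries it into chloroform, so the yellow colour tracks the amount of drug. An excipient could distort this by supplying another lipophilic cation or holding the drug back, but none of these is an amine. Talc, titanium dioxide, most of the starch and the stearic acid released by HCl stay on the filter, while lactose remains in the water. The trace of dissolved magnesium binds fluoroquinolones poorly at this pH. The calculated content should therefore match the true mean content within ordinary analytical error, giving about 320 mg for correctly made tablets, with standards expressed as free base.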